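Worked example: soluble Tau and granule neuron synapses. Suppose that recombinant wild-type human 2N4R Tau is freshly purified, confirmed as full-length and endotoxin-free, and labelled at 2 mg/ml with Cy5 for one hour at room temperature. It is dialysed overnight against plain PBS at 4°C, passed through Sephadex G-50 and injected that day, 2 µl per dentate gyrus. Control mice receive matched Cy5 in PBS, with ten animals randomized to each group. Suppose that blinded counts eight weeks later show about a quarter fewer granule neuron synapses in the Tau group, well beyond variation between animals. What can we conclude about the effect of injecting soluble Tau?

Full-length wild-type Tau is a highly charged, disordered and very soluble protein. Making it form fibrils normally takes an inducer such as heparin, seeds, or prolonged vigorous agitation. Could it have aggregated before injection? At roughly 45 µM, an hour of labelling and one cold night in PBS provide none of those conditions, so appreciable large assemblies are unlikely. Any dimers or small oligomers would still count as soluble Tau. The matched control accounts for the dye, buffer and injection injury, and randomization and blinding make the comparison sound. We can conclude that injecting soluble Tau into the dentate gyrus reduced granule neuron synapse numbers by about a quarter at eight weeks.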